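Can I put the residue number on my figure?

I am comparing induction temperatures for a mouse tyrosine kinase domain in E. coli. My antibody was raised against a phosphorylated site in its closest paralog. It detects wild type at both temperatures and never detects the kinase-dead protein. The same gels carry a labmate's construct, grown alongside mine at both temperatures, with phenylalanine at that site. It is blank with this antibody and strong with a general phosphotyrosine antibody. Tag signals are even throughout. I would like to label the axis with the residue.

Yes, go ahead and name it.

Such labels go wrong when the only evidence is a band that disappears with the kinase-dead protein. That protein lacks every autophosphorylation site, so an antibody that recognizes other phosphotyrosines produces an equally convincing picture, however close the paralog is.

Your labmate's construct settles the matter. It is present in the same amount and carries plenty of phosphotyrosine, so it is an active enzyme offering the antibody other sites to bind. The antibody ignores them. You have that evidence for your own protein, in your own host, at both temperatures, and you do not need mass spectrometry to justify the label.

Quantify as you normally would. Use unsaturated images, subtract the kinase-dead background from each phospho-band, and divide by the tag signal in that lane. Call the axis relative phosphorylation at that tyrosine, since the ratio is not a percentage of molecules modified. Identify the antibody in the legend and keep your labmate's lanes in the figure so readers can see the support.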